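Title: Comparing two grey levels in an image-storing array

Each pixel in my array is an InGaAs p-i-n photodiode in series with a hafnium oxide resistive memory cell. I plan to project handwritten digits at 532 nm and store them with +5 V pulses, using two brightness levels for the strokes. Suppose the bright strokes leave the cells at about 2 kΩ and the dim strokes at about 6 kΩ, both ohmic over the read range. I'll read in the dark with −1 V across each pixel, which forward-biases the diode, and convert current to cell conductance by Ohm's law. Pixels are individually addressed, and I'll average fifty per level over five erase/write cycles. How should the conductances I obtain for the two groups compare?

Your read current responds to the whole series pixel, so the cell receives only what remains of the 1 V after the diode's forward drop. InGaAs has a narrow bandgap, and at a few hundred microamps that drop is roughly 0.4 V, depending on area and leakage. This matters for absolute conductance, but its effect on the comparison depends on how much it differs between the groups.

Diode voltage rises only logarithmically with current, so a threefold current change adds roughly 30 to 50 mV. Taking 0.44 V for bright pixels and 0.40 V for dim ones gives 280 µA through 2 kΩ and 100 µA through 6 kΩ. Dividing by 1 V yields 280 and 100 µS, against true values of 500 and 167 µS. Both are reduced by nearly the same factor, so the ratio only slips from 3 to about 2.8.

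Contact and bulk resistance could compress it further, but it would take about 2 kΩ to bring even an ideal threefold ratio down to two. A reasonably contacted p-i-n diode is more likely to contribute tens of ohms to perhaps a couple of hundred. Nor can the diode manufacture the contrast: in the dark there is no photocurrent, and if the cells held no image, both groups would draw the same current.

You should therefore see two clearly separated levels, with the bright strokes giving a little under three times the conductance of the dim ones, roughly 2.6 to 2.9 times. Label the values as apparent pixel conductances, since they will be roughly 40 to 50% below the cell values. If you need the latter, subtract the forward voltage of a standalone diode at the same current before applying Ohm's law.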